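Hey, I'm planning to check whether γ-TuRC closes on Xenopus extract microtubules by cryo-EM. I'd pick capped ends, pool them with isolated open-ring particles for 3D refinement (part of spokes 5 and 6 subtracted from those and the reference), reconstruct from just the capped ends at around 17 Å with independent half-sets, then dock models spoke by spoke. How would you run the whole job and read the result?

I'd start with what single-particle refinement assumes, which is a reasonably rigid object with enough distinctive signal to fix each image's orientation. It works best on compact, isolated particles. Capped ends are scarcer, mostly lie sideways and carry a strong, repetitive microtubule signal. They do retain the ring's asymmetric features, though, so adding isolated rings to stabilise alignment makes sense.

My main question is whether those open rings could make a closed cap look open. They influence the assigned orientations, but contribute no density to the final map. For a false opening to appear, alignment errors or fitted noise would have to move whole spokes by nanometres. With real signal in the particles, I'd expect a mismatched reference mainly to blur the divergent spokes. Half-sets alone won't expose shared bias, but your subtraction provides a useful test, because the missing parts of spokes 5 and 6 can only return from the capped ends. Their recovery, along with microtubule density absent from the reference, would make serious bias unlikely, although it wouldn't validate every spoke.

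I'd also watch for particles aligned one spoke out of register. That should smear the seam and the distinctive GCP4, GCP5 and GCP6 region, so it ought to be recognisable.

I'd therefore run it as planned. I'd pick and classify the ends, mask most of the shaft, refine the pool without symmetry against a low-pass-filtered reference, and reconstruct only the capped ends, keeping the half-sets separate. After checking the omitted density, angular coverage and local resolution, I'd dock each spoke as a rigid body and compare γ-tubulin radius, rise and spacing with the open ring and a thirteen-protofilament lattice. A brief refinement from a closed reference is a cheap cross-check. At 17 Å, I'd read matching lattice geometry as closure, and well-resolved departures at the last spokes as real incomplete closure. I'd leave smeared spokes unassigned.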